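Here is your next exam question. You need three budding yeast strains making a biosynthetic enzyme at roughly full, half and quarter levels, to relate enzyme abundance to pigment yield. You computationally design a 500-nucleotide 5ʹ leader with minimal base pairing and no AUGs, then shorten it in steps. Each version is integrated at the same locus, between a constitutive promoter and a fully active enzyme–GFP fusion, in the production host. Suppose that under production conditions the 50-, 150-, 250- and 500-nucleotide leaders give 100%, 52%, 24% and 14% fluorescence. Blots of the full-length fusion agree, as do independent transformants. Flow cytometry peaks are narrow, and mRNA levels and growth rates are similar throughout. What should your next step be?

Start with what you needed and what you have. The targets were full, half and quarter expression, and the 50-, 150- and 250-nucleotide leaders give 100%, 52% and 24% under production conditions. The question is whether anything in these strains could misreport enzyme abundance or change pigment yield by another route.

A longer leader gives ribosomes more opportunities to start at codons resembling AUG. That could divert them into short reading frames, provoke message decay or add an extension to the enzyme. However, mRNA levels are similar and the full-length protein tracks fluorescence, so substantial decay or a large extension looks unlikely. If some ribosomes are merely diverted, you get less of the same enzyme, which is what you wanted.

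Unstructured RNA can also bind proteins and occupy translation machinery. A single integrated gene should make little demand on that supply, though, and similar growth rates argue against a burden large enough to matter.

GFP can alter the folding or activity of its partner, but this fusion is fully active and identical in every strain. The pigment might absorb light and distort fluorescence, but it would hardly distort the blots by the same amount. Transformation can introduce mutations or extra copies, yet independent transformants agree. Finally, the narrow cytometry peaks show that half expression means roughly half in each cell, rather than a mixture of producers and nonproducers.

We still do not know why length reduces expression. That is an interesting question, but relating abundance to yield does not depend on answering it.

So take the 50-, 150- and 250-nucleotide strains forward and measure pigment yield, using your independent transformants as replicates. Plot yield per unit biomass against enzyme abundance measured at the same harvest. I am confident that these strains suit the purpose, although yield may not fall proportionally if another step limits the pathway.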